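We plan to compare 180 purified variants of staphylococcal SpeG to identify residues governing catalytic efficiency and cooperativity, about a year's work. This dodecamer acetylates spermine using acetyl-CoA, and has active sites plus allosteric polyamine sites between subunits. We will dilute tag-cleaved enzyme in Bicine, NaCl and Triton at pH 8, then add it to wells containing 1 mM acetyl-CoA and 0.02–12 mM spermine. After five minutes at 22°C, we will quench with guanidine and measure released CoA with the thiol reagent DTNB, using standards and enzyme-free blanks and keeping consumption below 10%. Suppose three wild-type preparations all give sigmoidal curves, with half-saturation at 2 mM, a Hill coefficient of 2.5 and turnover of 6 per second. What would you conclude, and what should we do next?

Three matching preparations make a bad purification unlikely, but they would share any artifact of the protocol. The question is whether CoA accumulated over five minutes represents a steady rate at every spermine concentration.

Substrate exhaustion is excluded by the consumption limit. Chemical breakdown of acetyl-CoA is covered by the enzyme-free blanks, and protein thiols exposed by guanidine would add a constant signal, which cannot create a sigmoid. Tag interference disappears with cleavage.

The order of addition is harder to dismiss. The enzyme is diluted without polyamine and first meets spermine when timing starts. Because the allosteric sites lie between subunits, filling them may require rearrangement, or reassembly of dodecamers that separated on dilution. If activation takes minutes at low spermine and seconds at high spermine, the low wells lose more of their reaction time. Even an enzyme with hyperbolic steady-state kinetics could then give a reproducible sigmoid. Such a lag is only a possibility, but neither blanks nor low consumption would reveal it. Mutations that changed assembly or activation speed would be misassigned to cooperativity or catalysis throughout the panel.

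Spermine could also shift the pH. At 12 mM, the free base can take up roughly 40 mM protons, while the hydrochloride releases some. Unless the stock is adjusted, this could distort the upper curve, so the pH of the highest-concentration mixture should be confirmed.

A lag can be tested directly with quenched wild-type time courses, from about fifteen seconds to ten minutes, at spermine concentrations below, near and above 2 mM. The present start should be compared with enzyme preincubated in the same spermine concentration and started with acetyl-CoA. Straight, coincident lines through the origin would validate the endpoint. A lag removed by preincubation would call for a preincubated assay and refitting from steady slopes.

For now, 2 mM, 2.5 and 6 per second are reproducible apparent values that do not establish steady-state cooperativity. The decision is to spend a few days on this comparison, at verified pH, before committing the 180 variants.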